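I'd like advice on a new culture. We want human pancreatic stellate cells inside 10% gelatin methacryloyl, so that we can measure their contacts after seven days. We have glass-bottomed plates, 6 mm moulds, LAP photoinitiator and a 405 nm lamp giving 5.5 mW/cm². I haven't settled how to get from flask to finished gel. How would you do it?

Start from the fact that your cells will be inside the mixture while it reacts. Cells respond quickly to chemical insults, and one delivered during setup can later pass for natural inactivity. People introducing DNA with lipids meet this when the delivery triggers cell suicide and leaves few cells expressing their gene. Your equivalent is curing, which could leave round, dying cells that you would score as quiet and unconnected.

Although these cells tolerate LAP or light separately, the combination can kill them at supposedly gentle doses, probably through radicals. Antioxidant in the gel can interfere with setting, so load the cells instead.

Make 1 M N-acetylcysteine, adjusted to pH 7, and give it at 5 mM in medium for two hours at 37 °C. Wash three times with PBS, detach, and resuspend at one million cells per mL in gel solution with 0.1 mg/mL LAP. Illuminate promptly for 120 seconds. You'll still lose some cells, but should have networks by day 7.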